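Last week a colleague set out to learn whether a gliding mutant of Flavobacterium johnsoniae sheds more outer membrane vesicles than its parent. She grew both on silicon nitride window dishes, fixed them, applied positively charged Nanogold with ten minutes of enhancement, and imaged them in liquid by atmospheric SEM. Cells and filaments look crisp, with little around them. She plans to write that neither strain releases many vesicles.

These images cannot support that conclusion. Enhanced Nanogold can outline cells beautifully while leaving vesicles indistinct, probably because such small objects collect too little metal. A real strain difference could be hidden. She should prepare dishes again and follow the gold with a membrane counterstain, the modified NCMIR method: 2% osmium tetroxide with 1.5% potassium ferricyanide in calcium-containing cacodylate (20 minutes), 1% thiocarbohydrazide (20 minutes), 2% osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C), and 0.4% lead citrate (2 minutes). She should use a fume hood, wash between reagents, and confirm that purified vesicles show up before counting.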